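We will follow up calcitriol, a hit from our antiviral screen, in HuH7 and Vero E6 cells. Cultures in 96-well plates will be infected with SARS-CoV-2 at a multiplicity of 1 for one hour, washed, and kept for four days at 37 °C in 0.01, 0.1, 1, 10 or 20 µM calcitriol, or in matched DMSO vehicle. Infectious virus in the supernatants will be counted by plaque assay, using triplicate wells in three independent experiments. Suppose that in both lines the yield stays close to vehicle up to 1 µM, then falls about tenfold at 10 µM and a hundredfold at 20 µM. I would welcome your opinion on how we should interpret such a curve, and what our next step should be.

I notice first where the activity begins. Calcitriol engages its receptor at nanomolar concentrations or below, so even allowing for serum binding, a receptor-mediated effect should appear well before 1 µM. Activity only at 10 to 20 µM suggests something else.

My main concern is the host cells. Four days with that much lipophilic secosteroid can arrest growth, disturb membranes and calcium handling, or kill cells. A plaque count cannot distinguish blocked replication from cells unable to produce virus, and matched DMSO controls only for the solvent. Slower growth alone would hardly explain a hundredfold drop, but substantial injury could, and that is plausible at these doses. Agreement between two lines fits general toxicity equally well. Drug carried into the plaque assay worries me much less, because serial dilution should take it below the active range.

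I would read this curve as probably reflecting cytotoxicity or nonspecific cell stress, with selective antiviral activity unproven. Next I would treat uninfected cells of both lines for four days under identical conditions, measuring cell counts and ATP, with extra doses between 1 and 50 µM. I would pursue calcitriol only if yield falls while cells remain healthy, ideally with a CC50 at least tenfold above the EC50. Even then, 10 µM is roughly 100,000 times normal circulating levels, far beyond what hypercalcaemia would permit.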